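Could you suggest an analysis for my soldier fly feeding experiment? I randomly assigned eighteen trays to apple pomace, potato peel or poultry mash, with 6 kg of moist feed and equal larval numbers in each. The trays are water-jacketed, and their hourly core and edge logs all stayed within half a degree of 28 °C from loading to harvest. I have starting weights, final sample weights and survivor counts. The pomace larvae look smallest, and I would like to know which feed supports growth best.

You can use the standard comparison. With kilograms of moist feed, I would normally ask whether some diets had heated early and cooled before harvest, which can make a good feed look poor. Your logs cover the whole run and show that all trays stayed at the same temperature, so that explanation is excluded.

1. Calculate mean weight gain per larva for each tray. The tray is your replicate, because its larvae shared their feed and surroundings.
2. Plot the tray values by diet and fit a one-way analysis of variance. Inspect the residuals, and use Welch's version if the spreads differ markedly.
3. Report pairwise differences with confidence intervals, using Tukey's method, or Games–Howell for unequal variances.
4. Present survival and estimated total biomass alongside weight gain, since a few large survivors can give a misleading mean.

If pomace comes out clearly lower, conclude that it supports less growth at this ration and 28 °C. Mention the logged range in your methods. There is no need to adjust for temperature or repeat the experiment.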